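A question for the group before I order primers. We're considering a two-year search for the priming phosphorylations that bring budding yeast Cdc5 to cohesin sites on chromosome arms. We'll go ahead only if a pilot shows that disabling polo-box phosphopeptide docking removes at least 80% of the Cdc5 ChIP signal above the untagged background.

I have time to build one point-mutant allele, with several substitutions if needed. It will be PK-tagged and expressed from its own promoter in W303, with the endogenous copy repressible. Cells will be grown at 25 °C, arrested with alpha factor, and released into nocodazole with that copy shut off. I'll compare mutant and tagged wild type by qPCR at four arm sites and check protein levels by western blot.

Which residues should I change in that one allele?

The usual choice is H641A K643M, which removes the two side chains that grip the phosphate, equivalent to H538 and K540 in human Plk1. However, ChIP measures crosslinkable proximity to DNA, so a weakened interaction can still give substantial signal where cohesin is densely packed. The double mutant leaves the rest of the peptide groove intact. If half the signal remained, residual docking would be hard to distinguish from recruitment through another surface, and the 80% threshold could reject a sound project.

W517, equivalent to Plk1 W414, supplies a separate contact, recognizing the peptide backbone and the serine preceding the phosphorylated residue. Changing it conservatively to phenylalanine should weaken whatever docking survives. This could also disturb an unphosphorylated ligand in the same groove, but with only one allele, incomplete inactivation seems the greater risk.

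The classic W517F V518A L530A substitutions raise the opposite concern. They leave the phosphate contacts in place and remove more hydrophobic packing, and a poorly folded domain could lose ChIP signal whether or not priming matters, even with a normal western blot. V518 and L530 are therefore best left alone, as is the separate surface that binds Dbf4 without phosphorylation. Recruitment through that surface would be a legitimate reason to stop.

Signal could also fall because the mutant is scarce or the cells are at a different stage. The planned western covers abundance, growth at 25 °C favours folding, and nocodazole holds both strains before the essential late mitotic functions of Cdc5. Repressing the endogenous copy limits competition from wild type protein. None of these requires a design change.

Confidence is high that combining the phosphate and tryptophan substitutions will disable canonical docking, although whether that removes 80% of the arm signal remains open. Order primers for W517F H641A K643M.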